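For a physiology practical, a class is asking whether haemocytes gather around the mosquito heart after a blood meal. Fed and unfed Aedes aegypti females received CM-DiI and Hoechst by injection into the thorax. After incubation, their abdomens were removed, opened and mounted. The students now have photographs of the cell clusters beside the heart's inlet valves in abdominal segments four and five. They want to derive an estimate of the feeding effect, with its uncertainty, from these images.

A cell enters the tally when it takes up dye, remains on the mount and stands out from its surroundings. For one female, write the count as C = N − M, where N is the number ordinarily identifiable and M is the number concealed by fluorescent flight muscle.

M matters when dissection breaks flight muscle beside the counting field, because the broken fibres incorporate CM-DiI. That is why thoracic and first-segment cells should be counted through the cuticle of an intact animal.

These photographs cover segments four and five, several segments behind the flight muscles. M is therefore effectively zero, C equals N, and the standard dissected preparation is appropriate.

Count the CM-DiI-positive cells with nuclei, using identical anatomical boundaries throughout, and add the two segments to obtain one total per female. The feeding effect is D = mean(fed) − mean(unfed). Since the groups are independent, the variances of their means add, giving SE = √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its number of females. The class can report both directly from its existing images.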